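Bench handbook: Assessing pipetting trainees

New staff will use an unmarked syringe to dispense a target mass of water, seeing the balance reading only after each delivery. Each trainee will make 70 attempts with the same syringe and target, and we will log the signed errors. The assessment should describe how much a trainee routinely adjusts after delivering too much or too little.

1. Plot the errors. People learning cursor gains show lower adaptation rates early on, and dispensing might behave similarly.
2. Discard attempts before a conservative preset cutoff, checking that errors have settled by then. An opening run of shrinking overshoots would depress the score.
3. Regress each change in error on the preceding error. The negated slope is the rate.
4. Record this late rate as an index only, because independent scatter scores near one without any correction.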